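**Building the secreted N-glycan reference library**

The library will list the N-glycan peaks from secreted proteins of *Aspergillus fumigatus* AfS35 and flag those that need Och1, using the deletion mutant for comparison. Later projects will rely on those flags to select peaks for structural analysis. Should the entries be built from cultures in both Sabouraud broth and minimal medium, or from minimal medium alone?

Most people would start with minimal medium alone because it adds little background. That library would have nothing to flag, since AfS35 shows its Och1-dependent glycans in Sabouraud but not in minimal medium. Use both.

1. Prepare Sabouraud with 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6. Follow the whole recipe, because the effect cannot be assigned to one ingredient.
2. Grow parent and mutant in each medium for three days at 37 °C. These conditions reveal the difference in Sabouraud.
3. Include the mutant complemented from the constitutive *gpdA* promoter. It is the positive control and should give stronger Och1-dependent peaks than the parent.
4. Process uninoculated broth too, so that medium components stay out of the library.
5. Profile equal amounts of secreted protein, so that loading cannot explain a missing peak.
6. Record the medium with every entry, because later users must be able to find the peak again. Flag parental peaks that are missing from mutant and blank and return on complementation.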